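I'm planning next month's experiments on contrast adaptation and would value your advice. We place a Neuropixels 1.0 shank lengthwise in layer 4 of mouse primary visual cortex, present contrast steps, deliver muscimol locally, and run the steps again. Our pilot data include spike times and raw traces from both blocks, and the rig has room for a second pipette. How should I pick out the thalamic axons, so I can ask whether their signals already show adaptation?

Plan around a large drop in the axons themselves. They may keep only about 20% of their spikes, so selecting drug-resistant units would throw away the population you want.

Start with the pilot waveforms, retaining faint or complex clusters. Average each across channels and magnify to about 5 µV. Shortlist those whose brief spike precedes a slow second peak, over a millisecond in duration and on more than ten channels.

Then calculate second-block rate divided by first-block rate for units with unchanged shapes. A convincing candidate remains active while adjacent cortical cells fall to a few percent of baseline. Wherever those cells are still firing appreciably, or the waveform and rate disagree, withhold judgment.

Use your spare pipette for confirmation. After the muscimol block, deliver 100 nL of 100 µM tetrodotoxin to the dorsal lateral geniculate nucleus and see whether the candidates cease firing. Results have varied from group to group, so this also checks that the approach works in your preparation.

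Finally, measure adaptation from the first block, since muscimol alters the axons' own activity.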